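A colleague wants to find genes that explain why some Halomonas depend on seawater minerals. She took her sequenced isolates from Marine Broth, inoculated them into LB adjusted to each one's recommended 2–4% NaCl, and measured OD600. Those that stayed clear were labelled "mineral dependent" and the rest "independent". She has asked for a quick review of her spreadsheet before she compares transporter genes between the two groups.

Every "dependent" label rests on one low NaCl level carried over from another medium. Halomonas often need more salt in LB, so her gene comparison could be explaining a mineral requirement that does not exist. She should first retest in unsupplemented LB with 80 g total NaCl per litre, using 20 g as the fallback and allowing 14 days from frozen stock. Roughly three quarters of such failures can be expected to grow at 8%. She should confirm these by subculture and reserve "mineral dependent" for isolates whose growth an added mineral restores.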